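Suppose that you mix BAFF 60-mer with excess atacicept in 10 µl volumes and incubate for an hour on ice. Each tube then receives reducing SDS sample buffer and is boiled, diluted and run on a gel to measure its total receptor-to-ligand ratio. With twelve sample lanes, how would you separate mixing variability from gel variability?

Model answer: The proteins may separate into phases before measurement. That biases a result when one distinctive portion is thrown away, as when discarding reads from a second amplified gene undercounts the bacteria that mostly yield it.

This complex does precipitate on ice, and loading only a cold supernatant can lose essentially all of it. Recovering intact particles requires warming the pellet and running size exclusion at room temperature.

Here, however, the whole mixture is boiled in SDS, so no portion is removed. Ordinary replication works. Prepare four independent mixtures, run three lanes from each in random order, and estimate the variance between and within mixtures.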